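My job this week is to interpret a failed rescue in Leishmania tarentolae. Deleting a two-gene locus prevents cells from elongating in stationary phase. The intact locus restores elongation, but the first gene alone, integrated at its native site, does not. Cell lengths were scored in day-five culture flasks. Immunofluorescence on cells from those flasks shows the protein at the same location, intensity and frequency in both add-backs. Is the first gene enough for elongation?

I would distrust culture validation if the phenotype had been scored inside an insect, where an add-back can make transcript yet lack detectable protein. That would call for staining gut-derived cells beside the whole-locus line. Here, though, length and protein were measured in the same flasks, so I already know the protein was present where rescue failed. Its expression also matches the line that does rescue. I'll take the ordinary reading and report that the first gene alone is insufficient for elongation in this background under these culture conditions.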